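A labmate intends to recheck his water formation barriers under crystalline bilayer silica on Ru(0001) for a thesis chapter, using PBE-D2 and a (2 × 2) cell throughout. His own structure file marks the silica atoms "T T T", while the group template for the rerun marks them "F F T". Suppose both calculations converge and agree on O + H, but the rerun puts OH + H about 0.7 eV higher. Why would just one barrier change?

The template fixes the film atoms in x and y. In this system, that distorts the OH + H transition state and raises its barrier while leaving OH formation almost unchanged.

The underlying reason is unsettled. The transition state may no longer lie beneath a ring center, or the pinned rings may be unable to flex around it. To probe this, he can hold only the film's lateral center of mass. If the increase persists, that points to position, and he should sample more placements. If it disappears, that points to stiffness from the constraint.

He should not simply keep the lower number, or assume that the truth lies between the two. Both belong in kinetic models, each with its own hydrogen entry and water escape paths and with the pinned coordinates taken from the optimized unreacted surface. At low hydrogen pressure, entry affects the front speed, whereas water formation and escape do not as long as they outrun OH formation.

If his observable holds steady, the chapter should use one treatment and disclose the spread. If its conclusion changes, it should present both complete pathways.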